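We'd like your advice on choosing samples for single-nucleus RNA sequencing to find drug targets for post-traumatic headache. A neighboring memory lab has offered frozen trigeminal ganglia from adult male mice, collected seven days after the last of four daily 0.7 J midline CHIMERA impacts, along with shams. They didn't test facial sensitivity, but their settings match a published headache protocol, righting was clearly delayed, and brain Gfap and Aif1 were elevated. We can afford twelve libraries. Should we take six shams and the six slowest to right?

First establish where those mice were struck, because that may decide whether the tissue models headache at all. With these settings, impacts over bregma tend to produce periorbital allodynia, while impacts about 5 mm forward can leave thresholds near sham. Either can delay righting and raise brain glial markers. Choosing the slowest mice could spend your budget on animals that were concussed but never measurably sensitized.

1. Ask for positioning records and photographs. Have the lab reproduce its setup on a cadaver with an inked piston, and measure the mark's distance from bregma.

2. If spare ganglia are available, compare Egr1 in injured and sham tissue by qPCR. Day seven is a suitable time. A rise supports trigeminal involvement, although it cannot replace behavior.

3. Run a pilot on their rig with sham, bregma and their usual site if it differs. Hold energy and schedule constant, set head position by external landmarks, and verify contact. Score grimace around day five, test periorbital thresholds blind on day six, and collect ganglia for Egr1 around day seven.

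4. Fit threshold = sham mean + site effect. Estimate the difference between the sites directly, with a confidence interval. Bregma is your positive control, so a drop there with little change at their site points to placement and gives you no reason to raise the energy.

5. If their placement produces allodynia, select banked samples at random within each group. Otherwise, generate a bregma cohort sized from the pilot and confirm its phenotype before sequencing.

6. Balance injured and sham samples across preparation batches, and treat each mouse as one replicate when ranking targets.

The pilot is worthwhile because the evidence on placement is limited to males and a narrow set of conditions, with no known cutoff distance. Forward hits might also cause spontaneous pain or sensitivity on other days, so avoid labeling such tissue a pain-free control.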